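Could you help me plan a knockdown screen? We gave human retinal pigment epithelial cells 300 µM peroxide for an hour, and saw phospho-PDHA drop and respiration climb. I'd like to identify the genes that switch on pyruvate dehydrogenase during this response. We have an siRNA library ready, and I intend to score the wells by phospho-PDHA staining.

Your stimulus is an oxidant, which changes what that staining means. Reversible oxidation of three DLAT cysteines probably leaves pyruvate dehydrogenase less active even as PDHA loses phosphate, and glutamine consumption could explain the respiration. You could be screening for an activation that never happens.

Experience varies among labs, so test your line first. Compare protein-normalized enzyme activity in treated and untreated mitochondria, keeping phosphatase inhibitors in and reductants out during isolation. Check whether blocking glutaminase abolishes the respiratory rise. If activity drops, redesign the screen around preserving measured activity.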